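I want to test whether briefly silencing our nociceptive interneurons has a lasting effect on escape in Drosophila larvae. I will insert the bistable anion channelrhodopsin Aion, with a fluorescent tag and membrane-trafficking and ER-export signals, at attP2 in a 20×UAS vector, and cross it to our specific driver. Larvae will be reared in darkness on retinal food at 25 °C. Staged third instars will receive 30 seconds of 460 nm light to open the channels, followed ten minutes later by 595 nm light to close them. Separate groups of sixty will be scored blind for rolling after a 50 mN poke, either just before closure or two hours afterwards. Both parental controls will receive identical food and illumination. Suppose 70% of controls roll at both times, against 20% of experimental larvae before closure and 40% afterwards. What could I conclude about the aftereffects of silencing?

With sixty larvae per group, 40% against 70% is well beyond ordinary sampling noise. Separate groups mean that nobody is responding to a second poke, and the controls' steady 70% argues against an effect of two hours' ageing. Blue light is aversive to larvae and retinal changes their diet, but both parental controls share those exposures.

What the parents do not share is a neuron full of Aion. A 20×UAS construct can drive very high expression, and your export and trafficking signals are designed to move large amounts of tagged protein through the secretory pathway into the membrane. That load can compete with native proteins for trafficking and alter a neuron's growth or excitability. Any slight conductance in darkness would also act throughout development. Dark rearing prevents activation by light but neither of these effects, and using attP2 does not prevent them either.

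Suppose, then, that your experimental larvae roll only 40% of the time without ever seeing blue light. Opening the channels lowers that to 20%, and closing them restores it to 40%. You would obtain exactly your proposed numbers from complete recovery, with no aftereffect at all. If their baseline is instead 70%, the same numbers show a substantial lasting deficit. The design contains no measurement that separates these opposite readings, and I would not bet heavily on either.

Incomplete closure is a further possibility, since a channel that stays open for long periods could still be silencing some neurons. Orange light penetrates larvae well, so an adequate dose makes this less worrying, although it would need checking before you attributed a deficit to plasticity.

For now, you could conclude that rolling is lower before closure than afterwards, consistent with acute silencing, but you could not claim an aftereffect. I would add siblings of the experimental genotype, reared on retinal and handled identically except for omitting the blue pulse, and score them at both times. A two-hour deficit relative to those siblings would be your evidence for a lasting effect.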